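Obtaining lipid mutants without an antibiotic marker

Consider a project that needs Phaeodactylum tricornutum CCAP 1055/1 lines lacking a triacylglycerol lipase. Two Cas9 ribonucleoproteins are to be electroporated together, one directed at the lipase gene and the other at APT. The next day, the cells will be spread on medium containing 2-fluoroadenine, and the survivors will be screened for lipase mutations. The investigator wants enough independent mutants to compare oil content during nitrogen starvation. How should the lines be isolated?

Supplement the selection agar with 5 µg/ml adenine. This decision largely sets how many candidates there will be to screen. Only some APT knockouts will also carry two disrupted lipase alleles, so the project needs a generous supply of resistant colonies, and unsupplemented plates forfeit nearly all of them.

Reasoning from the pathway suggests the opposite. APT salvages adenine, so its mutants appear to have nothing to gain, and wild-type cells grow very poorly at this concentration. Those facts do not predict the behaviour of newly edited cells on 2-fluoroadenine. Why the supplement helps remains unresolved.

The procedure is as follows.

1. Electroporate spheroplasts with both ribonucleoproteins, and treat a separate sample without guides as a control.
2. Transfer each sample to 10 ml of L1 medium and leave it for 16 to 24 hours without selection.
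3. Spread the cells on half-salt L1 agar containing 10 µM 2-fluoroadenine and 5 µg/ml adenine.
4. Incubate at 18 °C with 16 hours of light per day. Colonies take about two weeks.
5. Inspect the control, which should be clear. If it has grown, examine the drug batch and the plating density. If every plate is bare, examine delivery and viability.
6. Restreak resistant colonies, and genotype both APT alleles by allele-specific PCR and sequencing. Record any allele that cannot be read as unconfirmed.
7. Genotype both lipase alleles in the same way, since drug resistance selects only for the loss of APT.

Maintain the wild-type parent in ordinary medium throughout. For the starvation experiment, grow all lines in the same medium, and compare several confirmed double mutants with siblings edited only at APT, so that a change in oil content can be assigned to the lipase.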